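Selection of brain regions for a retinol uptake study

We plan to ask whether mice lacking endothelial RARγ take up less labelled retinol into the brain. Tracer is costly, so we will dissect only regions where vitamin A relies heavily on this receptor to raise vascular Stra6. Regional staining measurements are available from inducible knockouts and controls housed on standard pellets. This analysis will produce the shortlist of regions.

Ranking regions by the present knockout-to-control ratio could discard the best candidates. The pellets induced Stra6 ahead of deletion, and a region that retains this expression will appear independent even if new induction there requires RARγ.

The shortlist will instead come from a fresh cohort deprived of vitamin A from embryonic day 14, with regular health checks. Both genotypes will get tamoxifen at four weeks of age, while Stra6 is low. Half of each will receive 14,000 IU/kg vitamin A from five weeks, and all will be collected at six, with deletion confirmed.

For every region, we will calculate the fraction of vessel length with strong Stra6 staining and subtract the depleted mean from the refed mean. Regions will be ranked by 1 − (knockout difference / control difference).

The timing has little validation across the brain. A region will therefore qualify only if depletion lowers its signal and refeeding returns controls to normally fed levels. Tracer animals will follow the same schedule, so that lingering Stra6 does not obscure an uptake defect.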